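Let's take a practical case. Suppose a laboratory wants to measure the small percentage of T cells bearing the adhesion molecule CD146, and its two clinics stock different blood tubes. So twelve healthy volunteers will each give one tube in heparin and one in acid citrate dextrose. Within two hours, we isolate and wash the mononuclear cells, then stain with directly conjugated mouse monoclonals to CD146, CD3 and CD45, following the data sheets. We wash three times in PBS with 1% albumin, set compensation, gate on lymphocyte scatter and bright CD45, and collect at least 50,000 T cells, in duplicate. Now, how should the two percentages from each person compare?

We first ask what differs between the tubes. Heparin acts through antithrombin, while acid citrate dextrose binds calcium and slightly dilutes and acidifies the blood. Dilution cannot change a percentage of T cells, and two hours in either tube gives little reason for surface CD146 to change. We also wash both anticoagulants away before staining, so the antibodies meet the cells under the same conditions.

With such a small population, we might wonder about antibody sticking nonspecifically, particularly to dead cells, since we have no viability dye. To upset our comparison, however, one tube would have to produce appreciably more sticky cells than the other. Both anticoagulants keep healthy lymphocytes viable for far longer than two hours, our scatter gate excludes many of the few dead cells, and both samples receive identical antibodies and washes. Any remaining background should be small and shared by the pair.

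How close can we expect the figures to be? If we take 2% as an illustration, 50,000 T cells give us 1,000 positive events, with a counting error of about 0.06 percentage points. Handling and gating will add a little, which our duplicates will show.

We should therefore find essentially the same percentage in each person's two tubes, usually within a few tenths of a percentage point, with neither anticoagulant reading consistently higher.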